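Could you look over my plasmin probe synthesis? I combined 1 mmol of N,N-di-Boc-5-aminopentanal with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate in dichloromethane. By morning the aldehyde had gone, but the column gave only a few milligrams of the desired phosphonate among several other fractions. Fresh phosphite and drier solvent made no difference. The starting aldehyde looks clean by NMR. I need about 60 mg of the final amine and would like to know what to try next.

Such poor recoveries probably arise when the Lewis acid removes one Boc group and the aldehyde cyclises. That mechanism is unproven, but yields of 5% or below are typical of this substrate, however fresh the reagents.

Substitute 5-azidopentanal, keeping your catalyst and solvent, which fit triphenyl phosphite. Omit reductants and expect something like 60–70%, confirming this on a small portion. Then obtain the amine using polymer-bound triphenylphosphine, THF and water for roughly 72 hours, and filter. The aldehyde must be free of inorganic azide and may be explosive, so shield it, limit the scale and do not distil it.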